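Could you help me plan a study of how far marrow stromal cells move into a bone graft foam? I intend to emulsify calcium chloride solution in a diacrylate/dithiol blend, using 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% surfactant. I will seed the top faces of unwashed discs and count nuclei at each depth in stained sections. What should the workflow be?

Your depth counts depend on pores being connected, so settle that first. Sealed pores would keep even healthy, mobile cells on top.

Disperse the particles in monomer and split the aqueous phase into thirds. Shake in two, one after the other. Then add the surfactant, diluted with its own mass of thiol, and shake in the remaining third. This yields a stable emulsion and, at your loading, modest interconnection. Premixing the surfactant gives no stable emulsion, and saving it until all the water is in leaves sealed pores, though both observations are preliminary.

Because outcomes vary among laboratories, prepare a small batch each way, keeping dose, dilution and shaking identical. Watch for separation, then look for windows in fractured discs by electron microscopy. Test attachment and viability on unwashed pieces too, since the surfactant slightly lowers viability.

Whether cells can migrate through this foam is still unknown, even with windows present. Start your depth study once you have a stable, open batch that cells tolerate, using the simplest order that delivers it.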